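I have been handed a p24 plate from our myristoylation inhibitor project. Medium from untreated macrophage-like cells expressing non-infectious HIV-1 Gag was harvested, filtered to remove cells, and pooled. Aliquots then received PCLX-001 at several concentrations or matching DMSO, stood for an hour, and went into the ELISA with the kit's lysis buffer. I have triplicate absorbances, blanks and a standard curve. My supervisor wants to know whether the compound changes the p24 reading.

This compound next to a p24 ELISA makes me pause. When Gag-expressing cells are treated with it, particle release can collapse while supernatant p24 climbs, apparently because unassembled Gag escapes in soluble form. In that experiment I would have to measure pelleted Gag separately before saying anything about budding.

But these aliquots received the compound after the cells were removed. Nothing in the tubes is making or releasing Gag, and every tube began with the same mixture of particles and free antigen. The drug had no opportunity to change what was released. This is an ordinary assay interference check, and total p24 is exactly the quantity I need. I can go ahead without an ultracentrifuge run.

1. I will subtract the blanks and fit the standards with the curve the kit recommends, checking that they calculate back to their nominal values.
2. I will confirm that the samples lie within the quantifiable range, since saturated wells could hide a difference.
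3. I will convert absorbances to concentrations, correct for dilution, and inspect agreement among the triplicates before averaging them.
4. For each concentration, I will calculate recovery as 100 times p24 with compound divided by p24 with matching DMSO. That comparison accounts for any solvent effect.
5. I will plot recovery against compound concentration and compare it with our usual acceptance limits. I will also look for a steady trend, which could matter even within those limits.
6. If recovery drifts, I will repeat the addition using the kit's p24 standard and see whether diluting the sample removes the effect.

If recovery stays near 100%, I will report that the compound does not measurably alter the reading over this range. I will label the values "total supernatant p24" and note that the triplicates describe technical precision within one pool of medium.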